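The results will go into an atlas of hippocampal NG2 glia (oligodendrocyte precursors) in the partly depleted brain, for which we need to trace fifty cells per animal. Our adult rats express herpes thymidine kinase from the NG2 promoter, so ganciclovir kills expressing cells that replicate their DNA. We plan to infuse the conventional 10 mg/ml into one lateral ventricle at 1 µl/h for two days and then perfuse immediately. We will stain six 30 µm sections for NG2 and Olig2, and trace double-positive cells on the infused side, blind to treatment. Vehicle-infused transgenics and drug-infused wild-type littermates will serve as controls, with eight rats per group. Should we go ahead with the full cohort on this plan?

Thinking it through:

Delivery is unlikely to be limiting. Ganciclovir at 10 mg/ml is about 39 mM, and dilution of 1 µl/h into roughly 150 µl/h of newly formed cerebrospinal fluid gives around 250 µM. The hippocampus borders the ventricle, and cells expressing the kinase are sensitive at low micromolar concentrations. Surgical injury and nonspecific drug toxicity are covered by the two control groups, while Olig2 staining excludes NG2-positive pericytes.

The depth of depletion is less secure. Adult NG2 glia divide at intervals of weeks, so a few percent entering replication daily would suggest only slight loss in two days. That estimate is no ceiling, however. Cannula injury and the death of neighbours both recruit these cells into division, exposing them to killing in turn. Phosphorylated ganciclovir can also damage mitochondrial DNA, which replicates in nondividing cells. At this exposure, loss on the infused side could therefore be rapid and extensive, and immediate perfusion allows no recovery. Laboratories have had mixed results in producing such rapid loss, though.

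Cell numbers would tolerate considerable loss. Assuming 100 cells per hippocampal section, six sections contain 600, leaving 300 at half depletion but only 30 at 95%. The traceable number will be smaller, because some remaining cells will be degenerating and others will have lost NG2 staining. The controls cannot rescue a treated group with too few usable cells.

Section thickness reduces that number further. NG2 glial arbors span roughly 50 to 100 µm, so a 30 µm section cuts nearly all of them. If survivors enlarge into vacated territory, they will lose proportionally more of their processes than control cells, which blinding cannot correct.

The full cohort should wait. Truncation is almost certain, and excessive depletion is a credible though less certain risk. First run a few transgenic rats at the planned and a lower concentration, alongside vehicle, to find a regimen giving partial loss with fifty intact cells per animal. Use sections of at least 100 µm for both that pilot and the atlas.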